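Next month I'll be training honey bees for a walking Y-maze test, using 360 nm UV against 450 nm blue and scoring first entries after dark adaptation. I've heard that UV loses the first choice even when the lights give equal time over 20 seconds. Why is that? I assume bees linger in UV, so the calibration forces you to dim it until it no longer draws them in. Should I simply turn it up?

Expect only about a third to enter UV first, with UV overtaking later. Your explanation is possible but unproven. With single lights, bees do leave UV less often, yet they also enter that same UV fastest, so they may process it differently when comparing colours.

Fix your trial length and calibrate on first entries at several intensity ratios. Try brighter UV first, though it may not remove the bias and may leave excess UV time. Check first choices and the time course separately in fresh bees, then test trained bees against equally exposed controls instead of 50:50.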